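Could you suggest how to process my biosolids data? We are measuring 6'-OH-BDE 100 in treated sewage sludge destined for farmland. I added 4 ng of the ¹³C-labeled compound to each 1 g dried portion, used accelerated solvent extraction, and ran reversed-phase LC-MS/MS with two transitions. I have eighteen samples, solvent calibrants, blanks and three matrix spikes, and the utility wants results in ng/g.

Plan on finding your analyte in two peaks. Native and labeled 6'-OH-BDE 100 both transform into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Accelerated solvent extraction enhances this in sediment work, so integrating only the calibrant's main peak could lose signal or miss detections.

1. Overlay an extracted spike and a calibrant to confirm that sludge behaves likewise, and measure the offset.
2. If it does, locate the pair in every injection's labeled channel, since matrix shifts retention.
3. Accept only native peaks that coelute with labeled partners and show the confirmation transition. Flag product-only detections.
4. For calibrants, blanks and samples, calculate R = (native parent + product areas)/(labeled parent + product areas).
5. Fit R against the native/labeled concentration ratio, obtaining slope a and intercept b. Your concentration is [(R − b)/a] × 4 ng/1 g.

Equal response of the two forms is unverified. Check that the product's share agrees between channels, and report matrix spike recoveries from summed areas, because results can still run low.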